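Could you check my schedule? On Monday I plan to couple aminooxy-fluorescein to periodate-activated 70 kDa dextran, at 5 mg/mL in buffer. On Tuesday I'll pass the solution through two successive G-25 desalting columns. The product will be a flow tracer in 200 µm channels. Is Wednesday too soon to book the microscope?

A short aqueous cleanup of a labeled polymer makes me pause, because a solid network can harbour loose label that is later mistaken for conjugate. Agarose gel keeps free dye for weeks, probably through retention within its hydrogen-bonded structure. Cleaning it takes DMSO dissolution, acetone precipitation and an overnight acetone soak, verified by photobleaching the recast gel and looking for recovery.

Your dextran, however, is dissolved throughout, so the dye has no gelled product to escape from. It is also far above the exclusion limit of G-25, while the dye is well below it. These are the standard conditions for gel filtration, in which the polymer emerges first and free dye trails behind.

Load the recommended volumes, collect the early fluorescent band each time and store it in the dark. Go ahead and book Wednesday.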